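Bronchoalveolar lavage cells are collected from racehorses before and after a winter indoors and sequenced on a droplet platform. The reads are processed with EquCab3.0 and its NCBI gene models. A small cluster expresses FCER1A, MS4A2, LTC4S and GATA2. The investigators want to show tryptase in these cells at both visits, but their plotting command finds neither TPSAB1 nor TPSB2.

Consider how a count acquires its name. A read aligns to a locus by sequence, and the software copies whatever symbol the annotation gives that locus. A wrong symbol therefore leaves the counts intact under another name. If that name belongs to a real gene, searching unnamed loci will miss it, and relaxing filters cannot help.

Two predictions follow. The row will still mark mast cells, and its locus will still encode tryptase.

To test the first, rank the cluster's markers by fold change and look for an incongruous name. Begin with RET, which appears to hold tryptase in EquCab3.0, reportedly in release 103. Check that `FeaturePlot(obj, features = "RET")` coincides with FCER1A and MS4A2.

The second test carries more weight. Translate the candidate from your own reference, since releases differ, and align it with human tryptases. Expect close homology, the catalytic histidine, aspartate and serine, and roughly 275 residues, a quarter of true RET's length.

Agreement is strong but indirect evidence, and leaves TPSAB1 versus TPSB2 unresolved. Plot both visits as "tryptase (annotated as RET)", and correct the mapping before converting orthologues.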